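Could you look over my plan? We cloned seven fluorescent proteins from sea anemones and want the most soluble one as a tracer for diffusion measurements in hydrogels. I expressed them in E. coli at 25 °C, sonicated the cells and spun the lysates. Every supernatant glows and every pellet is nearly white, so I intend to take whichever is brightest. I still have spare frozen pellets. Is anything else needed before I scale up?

Those pale pellets all followed sonication, so solubility is still undetermined. Fluorescent proteins can glow while aggregated, and sonication can carry aggregates into the supernatant, probably as fragments too small to sediment.

Repeat the extraction with mild detergent and no sonication. Use replicate cultures matched for growth temperature, maturation and freezing, including mEGFP and an empty vector. Suspend each weighed pellet in B-PER at 4 mL per gram and rock for 15 minutes at room temperature. Reserve some lysate, then spin above 20,000 × g for 10 minutes. Bring the pellet to the supernatant's volume with B-PER. Read supernatant (S) and pellet (P) in the linear range, subtract background, and rank by S/(S + P). The sum should roughly match the reserved lysate. If mEGFP extracts poorly, freeze and thaw every sample to improve lysis.

This advice comes from bench experience, and other labs report mixed results, so lyse a few split cultures both ways to check it. Because even gently extracted protein can contain aggregates, examine your chosen tracer by size-exclusion chromatography.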